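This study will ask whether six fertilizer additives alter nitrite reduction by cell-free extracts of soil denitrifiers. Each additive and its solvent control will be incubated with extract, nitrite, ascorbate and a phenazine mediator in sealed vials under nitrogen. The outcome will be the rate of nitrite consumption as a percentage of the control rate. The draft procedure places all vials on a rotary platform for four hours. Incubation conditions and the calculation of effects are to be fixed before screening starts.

Use of the platform will depend on a preliminary check. In this chemistry, "Ca. Kuenenia" preparations lose activity when shaken, although they gain it from extra headspace. If that gain reflects relief from NO inhibition, soil extracts may share it, but their response to either change could differ.

All reactions will occupy 0.3 mL in 20 mL vials. One additive-free extract batch will supply three standing and three rotating vials, with identical temperature, headspace and anoxic handling. Each condition will have its own extract-free blanks. Nitrite loss will be determined at two and four hours, and rates calculated as sample loss minus blank loss, divided by time and protein mass.

Additive effects will then be calculated as 100 times the treated rate divided by the solvent control rate, using blanks that contain the corresponding additive or solvent. A control rate depressed by agitation would make modest inhibition harder to resolve.

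The entire screen will therefore run stationary unless rotation increases the corrected rate by a margin well beyond the variation among replicates.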